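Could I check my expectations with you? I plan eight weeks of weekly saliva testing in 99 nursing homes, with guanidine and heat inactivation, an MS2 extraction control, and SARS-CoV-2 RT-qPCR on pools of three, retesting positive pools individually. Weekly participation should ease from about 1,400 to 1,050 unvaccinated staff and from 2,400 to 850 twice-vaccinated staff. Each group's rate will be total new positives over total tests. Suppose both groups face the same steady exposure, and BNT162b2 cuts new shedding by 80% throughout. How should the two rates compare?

Your two groups draw their tests from different parts of the study, so I would first ask whether that matters. Assuming a roughly linear decline, about 63% of vaccinated tests fall in the first four weeks, against 54% of unvaccinated tests. During a rising or falling wave, the groups would therefore sample different average risks. Under steady exposure, however, every week has the same expected rate within a group, and any weighting of identical rates returns that rate. Losing participants costs precision but adds no bias, provided that leaving is unrelated to infection.

The first round is slightly different, because it can pick up shedding that began more than a week earlier. It supplies roughly 18% of vaccinated tests and 14% of unvaccinated tests. Even if it yielded twice the usual positives, the ratio would only move from 0.20 to about 0.21.

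Assay losses also need not cancel if vaccinated people shed less virus. Pooling three samples costs about 1.6 cycles, so it loses only samples already near the detection limit. Missing an extra tenth of vaccinated cases would give 0.18, which leaves the picture intact.

You should expect the vaccinated rate to be about one fifth of the unvaccinated rate, a ratio near 0.2, with each infection counted once. For illustration, 5 new positives per 1,000 tests in unvaccinated staff would correspond to about 1 per 1,000 in vaccinated staff, or roughly 49 cases in 9,800 tests against 13 in 13,000.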